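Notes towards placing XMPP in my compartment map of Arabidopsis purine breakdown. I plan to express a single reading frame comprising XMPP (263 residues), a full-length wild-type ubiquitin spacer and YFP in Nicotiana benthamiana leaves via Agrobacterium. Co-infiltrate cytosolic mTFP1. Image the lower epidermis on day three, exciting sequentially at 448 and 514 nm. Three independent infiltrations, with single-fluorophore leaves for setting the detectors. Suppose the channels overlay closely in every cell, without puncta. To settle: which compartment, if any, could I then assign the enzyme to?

Let's draw the chain as it leaves the ribosome: XMPP at roughly 29 kDa, ubiquitin at 8.6 kDa, then YFP at 27 kDa. We will see only the last piece, so we need to know whether it stays attached. Wild-type ubiquitin ends in Gly-Gly, and deubiquitinating enzymes cut directly after that pair. This is how plants process their own ubiquitin precursors, and having another protein upstream offers no protection.

Now let's put rough times side by side. Translating YFP takes about a minute, cleavage takes seconds to minutes, and chromophore maturation takes tens of minutes. Most molecules are therefore cut before they can glow, and we image after three days. Could overexpression saturate the proteases? Even ten micromolar product accumulating over two days is only a few nanomolar per minute, a small load for enzymes that continually recycle the cell's ubiquitin. We would need most of the fusion to survive, and we should expect very little to.

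We then have XMPP-ubiquitin, which is dark, and free YFP, which spreads through the cytosol and enters the nucleus. Free mTFP1 is about the same size and does the same. We would get a close overlay whether XMPP stayed in the cytosol or went to the nucleus, plastids or peroxisomes. Our single-fluorophore leaves deal with bleed-through, but they cannot reveal cleavage.

So we could assign XMPP to no compartment from this result. It may well be cytosolic, but the images would be reporting free YFP. We should replace ubiquitin with a short Gly-Ser linker, make both N- and C-terminal fusions in case one masks a targeting signal, and check by anti-GFP immunoblot for a band near 56 kDa with little at 27 kDa. If those intact fusions overlay with mTFP1, we can put XMPP in the cytosol.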